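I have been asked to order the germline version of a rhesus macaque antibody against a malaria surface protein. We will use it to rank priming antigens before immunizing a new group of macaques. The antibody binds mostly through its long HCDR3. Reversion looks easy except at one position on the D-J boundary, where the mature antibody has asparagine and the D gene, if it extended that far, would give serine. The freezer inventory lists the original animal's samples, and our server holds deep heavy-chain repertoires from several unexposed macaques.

First I need to find out which residue unexposed macaques usually put there. My construct stands in for B cells in the next animals, and they make their own junctions. Aligning the original animal's lineage would recover just one recombination event. Trimming, nucleotide addition and the J segment could make a third residue the usual one, and keeping asparagine might flatter weak antigens.

I will revert the clearly templated D and J residues, then write a pattern from the D motif to the anchored end of HCDR3. It will preserve the spacing, accept germline or mature residues at mutated D positions, and have a wildcard at my position. The V-D junction stays free. I will search our HCDR3 length first and widen the range if hits are scarce.

Counting each clonotype once per animal, I will take the most frequent residue, even if binding suffers. It should recur across animals and survive dropping any one. Sparse or nearly tied counts get marked as uncertain. Support for this approach is thin and comes from human sequences, so I will also test promising antigens against varied natural macaque junctions.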